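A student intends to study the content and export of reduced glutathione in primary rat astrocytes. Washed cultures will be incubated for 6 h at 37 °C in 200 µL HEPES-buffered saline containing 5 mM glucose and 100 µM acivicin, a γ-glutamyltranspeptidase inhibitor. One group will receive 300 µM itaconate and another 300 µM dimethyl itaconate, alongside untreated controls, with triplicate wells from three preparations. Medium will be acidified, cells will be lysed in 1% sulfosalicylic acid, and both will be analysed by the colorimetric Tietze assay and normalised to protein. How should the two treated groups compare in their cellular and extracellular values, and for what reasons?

Both compounds contain a double bond that can accept a thiol, but their charge makes them behave differently. Itaconate is a dianion at physiological pH, enters cells poorly and is a weak electrophile. Dimethyl itaconate is uncharged, crosses membranes readily and reacts much faster with glutathione by Michael addition.

Each well receives 60 nmol of compound, against roughly a few nanomoles of cellular glutathione, so there is ample ester to consume the pool. The saline supplies no amino acids, so the cells can replace little of what they lose, even if synthetic enzymes are induced.

The Tietze assay measures reduced glutathione plus its disulfide, which might seem a problem for a study of the reduced form. However, the disulfide is normally only a small percentage of the astrocyte pool, and the ester acts mainly by conjugation. The conjugate does not cycle in the assay, so its formation registers as a real loss.

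Export depends on the glutathione remaining inside, and acivicin protects what is released from enzymatic breakdown. Itaconate-treated cultures should therefore resemble controls, with a gradual cellular decline matched by accumulation in the medium and an approximately constant sum.

Dimethyl itaconate should give markedly lower cellular and extracellular values than itaconate, and a lower sum, because it converts glutathione into an undetected conjugate and leaves less available for export.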